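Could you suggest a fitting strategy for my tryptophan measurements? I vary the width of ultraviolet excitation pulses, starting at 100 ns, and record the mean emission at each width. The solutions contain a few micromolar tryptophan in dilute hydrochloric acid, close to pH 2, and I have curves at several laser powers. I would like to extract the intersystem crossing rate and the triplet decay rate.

Such curves arise because longer pulses give molecules more time to collect in dark states, lowering the normalized signal. In unbuffered acid, however, light also appears to shift tryptophan into a brighter protonation form. The resulting rise at 0.5–10 µs overlaps the triplet decay at 1–3 µs, so an ordinary dark-state fit finds too little triplet, or none.

1. Most importantly, remake the samples with 40 mM HEPES (0.477 g per 50 mL), adjusting with HCl before topping up. Although pH 2 lies far below its usual range, HEPES evidently speeds proton exchange enough to suppress the distortion.
2. At full power, step from 0 to 40 mM and verify that the rise goes and the curves converge.
3. Measure at several irradiances and about 1% duty cycle, including one deoxygenated solution.
4. Fit everything together with a triplet, a radical and a slower dark state. For triplet amplitude A and relaxation rate R, the build-up rate is AR and the decay rate is (1 − A)R.
5. Below saturation, divide AR by the excitation rate and the fluorescence lifetime to obtain the crossing rate. Use the lifetime at your pH, which approaches 1 ns in acid.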